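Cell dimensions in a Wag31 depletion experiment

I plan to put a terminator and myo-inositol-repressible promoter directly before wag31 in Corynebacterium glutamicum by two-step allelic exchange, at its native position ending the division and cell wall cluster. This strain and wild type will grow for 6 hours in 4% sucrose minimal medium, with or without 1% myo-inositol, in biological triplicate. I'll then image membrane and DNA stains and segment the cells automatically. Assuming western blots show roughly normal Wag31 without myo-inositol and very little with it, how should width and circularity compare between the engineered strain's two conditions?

Wag31, the DivIVA homologue of C. glutamicum, is the scaffold that organizes cell wall synthesis at the poles. This organism has no MreB and depends on polar growth to maintain its rod shape. When Wag31 runs low, elongation fails while septal wall synthesis continues, so successive divisions yield shorter, rounder cells. Six hours allows a few generations in which this can develop, and your blots confirm that the protein is depleted.

Could the cassette or a mutation picked up during construction cause the same change? Both cultures are the same strain, so a fixed genetic defect would be present with and without myo-inositol. To mislead you, it would have to alter shape only when the repressor is active. The other division and cell wall genes lie upstream of the terminator and keep their own promoters, while wag31 ends the cluster, so there is little scope for repressing them along with it. The wild-type pair also covers any direct effect of myo-inositol on shape.

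With myo-inositol, the engineered cells should therefore be wider and have higher circularity, approaching 1 as they become nearly spherical. Without it, they should remain short, slightly club-shaped rods with width and circularity close to those of wild type. Compare the conditions using the means of the three biological replicates, and attribute the rounding to loss of Wag31.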